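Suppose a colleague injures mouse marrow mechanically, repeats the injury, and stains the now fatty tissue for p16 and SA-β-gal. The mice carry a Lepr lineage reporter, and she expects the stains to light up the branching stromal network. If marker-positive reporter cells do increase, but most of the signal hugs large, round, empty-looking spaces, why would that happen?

Most people would first total the positive reporter cells and call them senescent stroma. However, repeated injury turns some stromal cells into adipocytes, which keep the reporter and can carry most of the signal. Those round spaces are probably their lipid droplets. Conversion is a likely reason for the marker rise, although cells might become senescence-like beforehand. She should co-stain each marker with perilipin for adipocytes and LepR for stroma, then compare each population with controls. If the increase vanishes once adipocytes are excluded, she should call it adipocyte-associated.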